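Watch a stepped polymer film flatten quickly on a nonstick coating, and you might call it runny. But it's also sliding. Forbid sliding in your model, and you can get an excellent fit with a viscosity severalfold too low.

Now take brain MRI. Start the program FAST from standard tissue maps, and it apparently finds too much white matter, a bias that averaging over people won't remove. In each case, what we supposed contaminates what we measure.

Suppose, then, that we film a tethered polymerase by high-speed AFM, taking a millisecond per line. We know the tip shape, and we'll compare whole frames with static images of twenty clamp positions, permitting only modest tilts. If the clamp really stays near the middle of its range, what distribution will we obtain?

What have we supposed? We've allowed no movement between lines, much as we allowed no slip or trusted the maps. Clamp position and tilt must take up the discrepancy, as viscosity and tissue labels did. The molecule jiggles, its edges turn ragged, and those pixels overwhelm the clamp. Expect a distribution that's too wide, suggesting flexibility that isn't there.

So static matching picks wrong conformations even with the tip known and tilt limited. Put the jiggle into your simulation, line by line, starting with standard deviations of 0.9 nm sideways, 2.5° in tilt and 5° in-plane. Train a classifier and denoiser on those images. Let the classifier name the state, and only then fit its orientation.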